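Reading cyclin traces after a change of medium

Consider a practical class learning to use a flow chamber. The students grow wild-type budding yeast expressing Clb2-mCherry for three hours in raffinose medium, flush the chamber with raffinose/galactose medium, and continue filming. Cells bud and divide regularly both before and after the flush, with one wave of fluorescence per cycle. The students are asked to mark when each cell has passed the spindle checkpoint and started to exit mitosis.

A fall in Clb2 shows that APC/C has become active. Whether it also implies a satisfied checkpoint depends on the history of the spindle. In yeast emerging from hours in a microtubule poison, reattachment can take up to an hour, and degradation frequently begins while Mad2 remains at kinetochores. Such experiments need a Mad2 reporter to separate recovery from slippage.

The cells in this chamber have experienced only a change of sugar, and they kept cycling throughout. Their spindles were never dismantled, and there was no prolonged arrest from which to slip. The conventional interpretation therefore holds: kinetochores attach, the checkpoint falls silent, and Clb2 is destroyed.

To mark the transition, draw one outline around the mother and its bud, calculate the mean intensity above background in each frame, and smooth the resulting curve. Choose the point at which it turns into a continuing descent, ignoring isolated dips. The students can report this as the start of normal exit after checkpoint satisfaction, using the single channel they already have.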